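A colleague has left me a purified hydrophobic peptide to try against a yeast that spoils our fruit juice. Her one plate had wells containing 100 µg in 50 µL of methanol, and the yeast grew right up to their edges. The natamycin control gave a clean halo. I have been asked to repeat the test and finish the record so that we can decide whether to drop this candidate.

Repeating her dose alone would settle little. With water-shy peptides, extra material does not always hold the halo at a ceiling, and a tenfold rise from the best dose can erase it. I'll make four serial tenfold dilutions of her stock and plate 50 µL of each alongside the original and methanol, covering 0.01 to 100 µg. Around any halo, I'll halve and double the dose until I have bracketed both edges of activity. This concern rests on slim bacterial evidence, so only the dilutions can tell me whether it applies to our yeast.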